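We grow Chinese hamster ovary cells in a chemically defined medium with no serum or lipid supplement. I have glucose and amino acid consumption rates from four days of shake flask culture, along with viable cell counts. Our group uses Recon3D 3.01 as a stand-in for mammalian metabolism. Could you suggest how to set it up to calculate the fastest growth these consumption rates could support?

Patch lipid synthesis first. Biomass needs the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which this release cannot make. By default, a triglyceride sink supplies them, adding carbon your flasks never received. Closing it stops growth.

Close sinks, demands and uptakes other than medium and oxygen. Add, in the cytosol, stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, assuming equal shares. Link Rtotal-CoA reversibly to Rtotal2-CoA and Rtotal3-CoA. Confirm that every donor is producible, remembering that hamster cells cannot synthesise linoleate, and that no ATP or carbon appears without uptake. Then apply your rates.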